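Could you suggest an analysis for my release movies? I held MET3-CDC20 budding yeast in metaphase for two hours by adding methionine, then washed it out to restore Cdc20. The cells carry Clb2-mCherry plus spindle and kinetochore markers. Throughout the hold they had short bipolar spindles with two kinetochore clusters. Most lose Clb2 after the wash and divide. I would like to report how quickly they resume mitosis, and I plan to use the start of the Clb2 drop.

Your planned readout suits this experiment. The case that needs more care is release from a long treatment with a microtubule poison such as nocodazole. Kinetochores then have to be recaptured, and many cells activate APC/C while Mad2 is still on them. Calling that Clb2 drop recovery would confuse slippage with checkpoint satisfaction.

Your cells kept bipolar spindles and two kinetochore clusters throughout the hold. They were waiting for Cdc20, with no spindle to rebuild, so you can analyse the movies you already have.

1. Define time zero as the arrival of methionine-free medium, using the same definition for every movie.
2. Outline each mother together with its bud, subtract background, and average the Clb2 signal over both. This keeps movement of the nucleus through the neck from looking like protein loss.
3. Smooth each trace lightly and mark the beginning of its sustained decline. Inspect some raw traces to confirm that focus drift or bleaching has not produced the call.
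4. Record the interval from the wash to that point. Spindle elongation in the same cell gives you a convenient second landmark for progression.
5. Count cells that stay arrested or lose only part of their signal, and show them separately. Dropping them silently would make the release look more efficient than it was.
6. Plot the cumulative fraction that has begun degradation, and give the median and spread for each independent culture.

Describe the result as the time from Cdc20 reinduction to the onset of Clb2 degradation. It includes the time needed to switch the promoter on and make the protein, so keep the medium and washing procedure constant. You can read it as resumption of mitosis, as you intended, without building a Mad2 reporter strain.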